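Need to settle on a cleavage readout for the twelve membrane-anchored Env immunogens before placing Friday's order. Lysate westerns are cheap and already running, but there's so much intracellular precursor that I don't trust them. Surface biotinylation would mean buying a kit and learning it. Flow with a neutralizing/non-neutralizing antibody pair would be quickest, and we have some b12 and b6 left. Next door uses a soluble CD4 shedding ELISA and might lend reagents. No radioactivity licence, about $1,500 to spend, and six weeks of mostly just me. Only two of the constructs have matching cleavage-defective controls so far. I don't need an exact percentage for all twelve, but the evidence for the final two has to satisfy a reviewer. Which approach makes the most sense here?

I'd rank all twelve by flow, then confirm the best two or three by surface biotinylation and western. Flow is manageable alone, but it reports conformation, so a reviewer will want to see gp120 separated from precursor in the surface fraction. Shedding depends on trimer stability and CD4 responsiveness as well as cleavage, so I'd skip the ELISA.

You don't need a kit. On Friday, order sulfo-NHS-SS-biotin, NeutrAvidin agarose, PNGase F and mutagenesis primers, which should leave a good part of your budget. Try to borrow or buy PGT151, which strongly prefers cleaved trimers, and 2G12 and PGT121 for expression, since isolates can lack either epitope. Don't reject a construct on b12/b6 alone. A cleaved but open Env can still bind b6 well, and one with a shielded CD4 binding site can barely stain with either, even if b12 neutralizes its virus.

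Spend the first two weeks on flow, using about 5 to 10 µg/mL antibody on live cells, while practising biotinylation on your two existing control pairs. Subtract mock and divide PGT151 and b6 separately by the same expression marker, using those pairs to guide cutoffs. Favour strong PGT151 with weak b6, whatever the b12 signal. PGT151 is strain dependent too, so expressed constructs that bind neither are unresolved until blotted. Make matching cleavage-defective mutants for the finalists in weeks three and four, leaving the last two weeks for three independent replicates.

For labelling, wash cells in cold PBS, add freshly dissolved reagent at 0.5 mg/mL for 30 minutes on ice, and quench with 100 mM glycine. Lyse in 1% Triton with protease inhibitors, capture on the beads, and elute in reducing sample buffer. Include a no-biotin sample and probe for a cytosolic protein to show that the inside stayed unlabelled. If you use 293T, coat the plates with polylysine so they survive the washes.

Probe for gp41 as well as gp120, because shed gp120 makes cleavage look worse than it is, and check that your gp41 antibody's epitope is present in any truncated constructs. PNGase F helps if the precursor and gp120 bands overlap. Should biotinylation prove troublesome, bind 2G12 or polyclonal anti-Env to intact cells, wash, lyse and pull down with protein G for the same blot.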